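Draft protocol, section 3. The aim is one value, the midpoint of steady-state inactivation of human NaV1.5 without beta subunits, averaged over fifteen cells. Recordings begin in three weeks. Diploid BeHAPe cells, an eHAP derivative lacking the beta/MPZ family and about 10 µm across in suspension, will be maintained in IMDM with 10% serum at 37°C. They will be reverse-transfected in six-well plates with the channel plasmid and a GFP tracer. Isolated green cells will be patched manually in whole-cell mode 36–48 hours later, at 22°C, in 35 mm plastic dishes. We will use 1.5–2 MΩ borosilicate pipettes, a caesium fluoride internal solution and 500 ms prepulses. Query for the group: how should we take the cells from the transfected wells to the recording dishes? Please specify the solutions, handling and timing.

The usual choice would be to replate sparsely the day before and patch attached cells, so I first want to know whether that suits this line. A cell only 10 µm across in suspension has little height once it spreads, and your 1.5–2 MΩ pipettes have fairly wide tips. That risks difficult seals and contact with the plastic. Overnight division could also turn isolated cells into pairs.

Those drawbacks cost only some candidates, since you can pick the tallest single cells in a dish. Damage during transfer could affect every cell, so what this line tolerates matters more than its shape. Its size and missing subunits don't tell me that.

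The answer comes from a small amount of experimental work on these cells and cannot be reasoned out from the draft. They form blebs that obstruct sealing when put into fresh medium or triturated, for reasons that remain uncertain. Conditioned medium and low shear help, although they are not a complete cure.

Your three weeks leave time to prepare. Grow cells to confluence in your usual medium, continue for another week, and keep the medium at 4°C after 0.22 µm filtration. A day after transfection, lift with Versene, then wash and resuspend in this conditioned medium. Disperse through a 10 µm nylon mesh, pipetting as little as possible, and plate sparsely in the same medium. Patch 12 to 16 hours later, moving dishes into bath solution singly and finishing each within about 30 minutes, before the cells deteriorate.

I would follow that route, recognising that Versene and the overnight rest are working practice rather than proven optima. Inspect a practice dish for blebs before the first recording day.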